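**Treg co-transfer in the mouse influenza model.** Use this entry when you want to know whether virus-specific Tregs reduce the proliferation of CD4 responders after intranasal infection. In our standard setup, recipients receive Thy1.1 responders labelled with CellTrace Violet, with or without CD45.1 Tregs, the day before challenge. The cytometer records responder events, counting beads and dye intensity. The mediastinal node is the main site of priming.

1. **Book consecutive harvests.** Begin with days 3, 4 and 5, using at least three to five mice per group daily. Tregs apparently keep divided responders from leaving, so one node harvest can show greater numbers and dilution despite suppression.
2. **Tune the dates with responders alone.** The window must include initial division, appearance in the spleen and emptying of the node.
3. **Take mediastinal node, spleen, lung and a non-draining node.** Emigrants can only be counted where they went.
4. **Record absolute Thy1.1 counts and dye profiles everywhere.** Percentages shift with other populations, and precursor-corrected indices still overlook departed cells.
5. **Stain for Annexin V, viability and CXCR3.** Death or weak homing can also reduce lung counts.
6. **Read all organs together.** Divided cells accumulating in the node while spleen and lung lag suggest retention. Brighter dye and fewer cells across organs, with similar apoptosis, support reduced proliferation.
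7. **Check doubtful results.** Retention is an inference from a single infection model. Give both groups FTY720 daily from just before challenge to block exit, verify that divided responders barely reach the spleen, and see whether a division deficit remains.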